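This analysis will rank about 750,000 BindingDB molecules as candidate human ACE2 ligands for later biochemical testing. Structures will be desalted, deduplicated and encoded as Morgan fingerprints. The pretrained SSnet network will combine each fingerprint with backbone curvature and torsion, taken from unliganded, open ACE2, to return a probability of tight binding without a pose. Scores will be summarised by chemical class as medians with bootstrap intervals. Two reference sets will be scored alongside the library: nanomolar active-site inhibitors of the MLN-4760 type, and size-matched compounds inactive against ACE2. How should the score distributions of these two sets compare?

The point that deserves a look is the open structure, since ACE2 closes around inhibitors such as MLN-4760. That could seriously hurt docking, where a ligand must fit the pocket supplied. SSnet, however, builds no pose and reads local backbone curvature and torsion. Closure is largely a hinge movement of two subdomains, which leaves most of that local geometry intact. Every molecule is also paired with the same protein input. To erase the separation, a small change in that input would have to reorder the fingerprints substantially, which is much less likely than a modest shift in scores.

The other concern is familiarity. SSnet's training data may include these inhibitors or close analogues, particularly if it was trained on BindingDB, and their zinc-binding carboxylates and peptide-like features are readily captured by Morgan fingerprints. This could account for much of their advantage, but it would strengthen the expected separation. It mainly limits what the control tells you about unfamiliar scaffolds, so check the training overlap before treating it as independent validation.

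I would expect the MLN-4760-type inhibitors to score clearly higher, with a higher median and enrichment near the top of the ranking, while the size-matched inactives sit mostly lower. Some overlap is likely, especially from inactives resembling inhibitors of other metallopeptidases. Using open ACE2 is no reason to expect the known inhibitors to be missed, although their scores should be read as rankings rather than measured affinities.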